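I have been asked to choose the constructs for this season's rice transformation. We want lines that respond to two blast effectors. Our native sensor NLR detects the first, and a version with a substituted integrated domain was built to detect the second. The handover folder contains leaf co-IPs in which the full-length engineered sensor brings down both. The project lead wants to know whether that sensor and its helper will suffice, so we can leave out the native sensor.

Leaving it out assumes that the first effector activates the engineered sensor, and these blots cannot tell me that. The sensor kept nearly all of its old body, which might hold the first effector even if the substituted domain ignores it. I could spend a season raising plants that lack half the intended protection.

So I will base the choice on a transient cell death assay: engineered sensor plus helper with each effector, the native sensor as a reference, and controls missing either effector or helper. I will also order a sensor with the domain excised today, so that my first co-IP compares all three sensors against both effectors. Calorimetry on the purified substitute will check direct binding. Few receptors have been examined this way, and I cannot assume how ours behaves.

If both effectors trigger death, the single sensor can advance to resistance testing. If the first gives no death or domain binding but still precipitates with the excised version, its band offers no protection. I would then keep the native sensor in the plan.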